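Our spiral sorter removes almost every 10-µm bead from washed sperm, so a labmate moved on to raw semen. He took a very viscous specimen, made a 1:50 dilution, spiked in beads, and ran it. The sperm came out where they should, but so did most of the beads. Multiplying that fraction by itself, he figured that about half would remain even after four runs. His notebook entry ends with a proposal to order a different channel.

His projection assumes that every pass behaves like the first, but the fluid changes. Gel-like material apparently survives dilution and pushes large beads outward while leaving sperm unaffected. One or two passes seem to disperse or remove it, after which real purification begins. That mechanism is unproven, but he can check the recovery himself. He should keep the chip and flow rate, discard the inner output, and refeed the outer output for four passes, counting and imaging beads each time. As their stream returns inward, cumulative carryover can fall to a few percent or less.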